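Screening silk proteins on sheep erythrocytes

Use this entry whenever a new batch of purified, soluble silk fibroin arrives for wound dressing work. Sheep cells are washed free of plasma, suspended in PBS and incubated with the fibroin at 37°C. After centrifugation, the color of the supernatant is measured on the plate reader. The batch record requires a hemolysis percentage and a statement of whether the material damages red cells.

Washed red cells can lyse more in plain PBS than with protein present, so fibroin that matches PBS may still be hemolytic.

1. Prepare bovine serum albumin (BSA) in the batch's buffer to give control cells comparable protection. Match molarity, and also mass if molecular sizes differ widely.
2. Incubate fibroin, BSA, PBS and fully lysed wells together so that handling is identical.
3. Record 100 × (fibroin − BSA) / (full lysis − BSA) from the absorbances, because subtracting PBS can erase weak activity.
4. List PBS separately to show how unprotected cells fared.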